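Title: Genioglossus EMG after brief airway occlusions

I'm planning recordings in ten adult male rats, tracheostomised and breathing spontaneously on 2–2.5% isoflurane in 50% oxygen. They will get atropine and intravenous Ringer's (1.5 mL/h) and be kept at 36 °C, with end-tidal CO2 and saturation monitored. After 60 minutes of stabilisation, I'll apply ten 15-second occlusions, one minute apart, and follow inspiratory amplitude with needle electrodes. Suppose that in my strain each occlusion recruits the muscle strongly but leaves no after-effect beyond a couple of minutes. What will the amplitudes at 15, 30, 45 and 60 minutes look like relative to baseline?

If each occlusion's effect is gone within a couple of minutes, anything I see at 15 minutes or later must come from the preparation, so I need to ask what could move the baseline.

Upward drift would be the misleading case, since it would resemble facilitation. Isoflurane depresses hypoglossal output, so lightening anaesthesia would raise the signal, as could accumulating CO2. But after 60 minutes at a fixed setting, brain isoflurane is close to equilibrium, temperature is controlled and CO2 is monitored. A convincing false response would need a sustained rise of tens of percent across animals, and I see nothing likely to drive one. The 50% oxygen softens desaturation during occlusions, but it is present at baseline too.

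Atropine does more than dry secretions, because it enters the brain and can relieve muscarinic inhibition of hypoglossal motoneurons. Given before stabilisation, though, it is already part of the baseline, and its waning would tend to lower activity slightly.

The needles could shift during strong contractions or cause local swelling. Insertion effects should mostly settle in the first hour, and movement would give irregular steps in individual rats. Ringer's at 1.5 mL/h is about maintenance replacement, far too little to waterlog the tongue.

I expect amplitudes at 15, 30, 45 and 60 minutes all to be near 100% of baseline, with individual scatter of roughly 10 to 20% and no consistent rise. The strong recruitment during the occlusions should have disappeared well before the first of those readings.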